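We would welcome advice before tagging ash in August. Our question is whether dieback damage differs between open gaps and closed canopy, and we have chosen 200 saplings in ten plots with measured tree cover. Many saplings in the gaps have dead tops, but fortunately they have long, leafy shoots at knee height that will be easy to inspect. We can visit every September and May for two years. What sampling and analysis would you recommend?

Keep those knee-high shoots out of your main comparison. They sound like vigorous collar sprouts, which can have much less leaf necrosis and spring mortality than ordinary shoots, although they grow on susceptible trees and offer the fungus more leaves. Since yours are concentrated in gaps, tagging them could make badly affected gap trees look healthy and create a false canopy effect.

With a sprout proportion f, your overall death rate would be (1 − f) times the branch rate plus f times the sprout rate. Put half your gap tags on sprouts that survive, and you would see only half the branch rate.

1. Choose the terminal shoots of two reachable branches on each sapling. Write down origin and crown dieback. Where only sprouts remain, follow them as a distinct group.
2. At the September visit, tally all leaves, necrotic leaves and leaf scars.
3. In May, record survival. A shoot killed by girdling beneath its annual growth counts as missing, as the fungus may have arrived by another route.
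4. Substitute ordinary branch shoots for dead shoots, and symptomatic saplings for dead saplings, to keep the second year comparable.
5. Within each plot and year, display both outcomes by leaf number and origin. Begin by separating shoots with more than 20 leaves, and revise that boundary if needed. Analyse them apart, or exclude and report them if too few. This check is important because the sprout advantage rests on few observations and its cause is unknown.
6. Use linked binomial models for ordinary shoots, including tree and plot-by-year random effects. Regress logit(necrosis probability) on cover and crown status. Regress logit(mortality probability) on cover, crown status, necrosis probability and defoliation.
7. Run the models again with vigorous shoots added, and show how the cover effect shifts. With no deaths among n sprouts, their mortality could still reach about 3/n at the 95% limit, and higher if clustered.

Your results will describe damage. To compare inoculum production, overwinter fallen rachises, incubate them moist and score apothecia.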